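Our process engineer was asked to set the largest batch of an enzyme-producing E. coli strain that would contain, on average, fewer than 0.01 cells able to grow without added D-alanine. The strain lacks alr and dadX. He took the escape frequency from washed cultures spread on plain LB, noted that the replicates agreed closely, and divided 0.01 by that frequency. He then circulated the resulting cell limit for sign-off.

The division is right, but the limit could be about ten times too generous. Escapees from a cell-wall requirement can have weak walls, and many probably burst on LB. Every replicate suffers the same loss, so close agreement offers no reassurance.

Before sign-off, he should remeasure on osmoprotective agar. He can make it from equal volumes of two separately autoclaved solutions: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. The same washed, independent cultures go on this and on LB, with viable counts on each medium plus 200 µg/mL D-alanine. He should incubate at 37°C until counts level off and restreak candidates on the medium they came from.

Each frequency is confirmed escapees divided by viable cells plated. If there are none, he uses three divided by cells plated as the 95% upper bound. The batch limit becomes 0.01 divided by the higher frequency, with its confidence interval carried through.

Simply cutting the old limit tenfold would not do, because that rough gap is known from only a few strains.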